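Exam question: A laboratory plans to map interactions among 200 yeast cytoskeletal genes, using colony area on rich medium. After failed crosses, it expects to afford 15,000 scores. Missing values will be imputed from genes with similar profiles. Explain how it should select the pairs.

Model answer: Filling gaps by resemblance depends on records having enough observations in common. Under random sampling, that number follows the square of the measured fraction. This probably explains why a random panel crossed against all genes can be superior when half or more of a map is absent.

Here, however, there are 19,900 possible pairs, so coverage is about 75%, and two genes share over 110 partners. That is comfortably within the range, from about 60% upwards, where scattering is the favoured design. A panel is unnecessary.

The laboratory should draw its pairs uniformly at random. Since results with these designs vary among laboratories, it should check accuracy in the ordinary way, by correlating predictions with withheld scores.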